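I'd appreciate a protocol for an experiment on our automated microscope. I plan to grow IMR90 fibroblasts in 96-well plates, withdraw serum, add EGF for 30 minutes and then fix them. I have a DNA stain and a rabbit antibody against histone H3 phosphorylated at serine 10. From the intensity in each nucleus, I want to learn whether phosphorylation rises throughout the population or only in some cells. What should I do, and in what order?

Settle what your antibody can see before you image anything. After 30 minutes of EGF, starved IMR90 cells gain detectable serine-10 phosphate on tails that also carry dimethylated lysine 9. At least one conventional antibody, Active Motif 39253, cannot bind that form, and with such a reagent responding nuclei could look unresponsive. Bright mitotic cells or loss of staining after phosphatase would not reveal the gap. Evidence about other antibodies is thin, and laboratories report different responses, so test your own reagent and cells.

1. Obtain an H3K9me2S10ph antibody, such as Millipore 05-1354. Keep your current one, because the new one does not recognize S10ph alone.

2. Spot unmodified, K9me2, S10ph and K9me2S10ph H3 tail peptides on nitrocellulose at 0.5 and 1 µg. Probe one membrane with each antibody. The new antibody should bind only the doubly modified peptide. Note whether yours binds it too.

3. Starve replicate dishes for about 24 hours, then give vehicle or 750 pM EGF for 30 minutes. Confirm that cell cycle profiles match between treatments.

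4. Blot every lysate with both antibodies. Divide each band by its loading control, then by the vehicle mean for that antibody. An increase confined to the dual mark tells you that your current antibody misses the response.

5. Treat the imaging plates in the same way and stain parallel wells for each mark, with your normal controls for staining specificity in fixed cells.

6. Use the DNA stain to identify mitotic cells and analyse them separately, since they can overwhelm the signal.

7. Express nuclear intensities relative to the vehicle wells stained with the same antibody. Raw brightness cannot be compared across antibodies.

Plot the two marks separately, and judge how widely the cells respond from whichever mark increases.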